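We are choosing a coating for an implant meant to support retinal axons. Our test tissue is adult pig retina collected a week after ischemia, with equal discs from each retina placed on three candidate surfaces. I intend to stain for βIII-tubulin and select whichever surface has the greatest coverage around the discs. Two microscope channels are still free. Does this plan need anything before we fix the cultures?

Use those channels for GFAP and nuclei, or you may select the coating that glia like best. Following ischemia, more Müller cells and astrocytes move out of retinal tissue, and some contain βIII-tubulin. A surface that encourages them could win on coverage without helping axons.

Base the choice on crossings instead. Conceal the coating identities, photograph the complete rim of each disc, and place a ring 200 µm beyond it. Accept a crossing only if the fiber is thin, continuous, positive for tubulin, and negative for GFAP. Distance by itself is an unreliable filter. Where the colors coincide, use confocal slices to distinguish an axon on a glial process from a single double-labeled process.

Aim for five to eight attached discs per coating per retina, average them, and compare coatings within animals. Record glial migration separately as external GFAP area over disc area.

This concern rests on a small amount of rat evidence, so estimate the glial share of tubulin signal on each surface before relying on coverage in pig tissue.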